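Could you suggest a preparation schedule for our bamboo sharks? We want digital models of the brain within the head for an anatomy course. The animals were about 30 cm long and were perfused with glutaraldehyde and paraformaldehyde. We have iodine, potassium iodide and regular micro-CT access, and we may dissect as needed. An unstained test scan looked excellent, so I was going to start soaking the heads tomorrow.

Eye lenses take up iodine so strongly that they harden the scanner's beam. Expect streaks around them and a dark band between them, potentially crossing the brain. Your unstained test could not reveal this, and calibration will not cure it, so the most important job comes before soaking.

1. Finish a baseline scan of every head.
2. Remove the lens on both sides. Without letting the head dry, make a small cut at the junction of cornea and sclera. Cut through the suspensory ligament and accommodatory muscle, then pick out the lens without pulling the eye. Leave each cup in its socket to safeguard the optic nerve and brain.
3. Do not open the braincase. Stain will find its way in by the mouth, nostrils, skin and neck.
4. Place one pilot head in 300 mL of water containing 1% iodine and 2% potassium iodide (w/v). Stir at room temperature, change the solution every second day, and budget ten days initially.
5. At every change, scan the head, air and water with identical settings. Convert each grey value g using HU = 1000 × (g − g_water)/(g_water − g_air).
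6. Align the images with the baseline and look around the orbits for streaking. Evidence for the artefact is still slim, and its magnitude is unknown.
7. Run line profiles through the olfactory bulbs, telencephalon, cerebellum and medulla, missing the ventricles. Follow edge steepness, mean brain-to-cavity difference and the brain's interquartile range.
8. End staining once the slowest region is sharply bounded, contrasts well and has a range that has risen and eased. A central dip suggests incomplete staining, though myelination also affects profiles. Anterior regions may overstain meanwhile.
9. Calculate each region's shrinkage as 100 × (initial width − final width)/initial width. Losing around a sixth is plausible without buffer.

This endpoint suits model building, but brightness may reflect more than tissue composition. Any larger sharks will need their own timing.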